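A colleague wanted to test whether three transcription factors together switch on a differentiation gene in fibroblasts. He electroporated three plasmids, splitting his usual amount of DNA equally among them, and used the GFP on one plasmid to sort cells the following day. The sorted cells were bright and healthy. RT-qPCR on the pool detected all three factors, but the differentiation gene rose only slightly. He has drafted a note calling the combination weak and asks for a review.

Sorting on one marker is the customary shortcut, and its flaw is the assumption that a cell expressing one plasmid expresses the others. Uptake does not guarantee expression. Even after lipofection, only about half of expressing cells may show all of three plasmids. After electroporation with the DNA divided this way, it may be nearer a tenth. Brightness offers little reassurance, because electroporation can preserve intensity while co-expression stays low.

His pool could therefore be mostly incomplete cells, diluting a strong response. Bulk RT-qPCR cannot show that three transcripts share a cell, and whole-cell plasmid qPCR would not settle it either.

I recommend repeating the experiment as follows, with the first and fourth steps mattering most.

1. Put a distinguishable, bright reporter on every plasmid. If channels are limited, combine factors onto fewer plasmids.
2. Electroporate each plasmid alone for compensation.
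3. Prepare three controls, each omitting one plasmid, and use each to set the missing reporter's threshold.
4. Collect live singlets above all three thresholds, and report any-positive and all-positive fractions separately.
5. Before scaling up, pilot the divided dose against a full dose of each plasmid, comparing all-positive yield, geometric mean intensity and toxicity. Full doses may help electroporation, but expect complete cells to remain a minority. Calculate the starting cell number from the all-positive fraction.
6. Check sort purity, then measure the differentiation gene in all-positive, partial and negative cells.

For the existing pool, the complete share of green cells is c/[c + q(1−c)]. Here c is the all-positive share of expressing cells, and q is the share of partial cells showing GFP, between 1/3 and 2/3 if the plasmids behave alike. Assuming c is 0.1 gives roughly 15-25%.

That assumption rests on one cell line and unoptimized protocols, so his three-color pilot should replace it. Until then, he should withhold the conclusion that the combination is weak.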